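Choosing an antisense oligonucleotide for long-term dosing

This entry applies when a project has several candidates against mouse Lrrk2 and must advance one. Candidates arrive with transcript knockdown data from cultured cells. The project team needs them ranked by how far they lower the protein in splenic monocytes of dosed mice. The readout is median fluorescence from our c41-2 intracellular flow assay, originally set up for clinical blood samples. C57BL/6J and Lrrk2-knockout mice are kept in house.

1. Order mice overexpressing unmutated mouse Lrrk2 from a BAC (JAX 012466) for dosing. Their macrophages reach roughly human levels, whereas ordinary mouse macrophages have about one-fifth of that in culture, potentially leaving no measurable signal to lower.

2. Confirm that untreated transgenics separate from knockouts, because supporting evidence is sparse. Include nontransgenic littermates to check native detection.

3. Rank candidates by fractional knockdown, calculated from same-run medians as 1 − (treated − knockout)/(vehicle − knockout), so that background cannot dilute the effect.

4. State that the ranking reflects overexpression. Confirm native knockdown by immunoblotting sorted wild-type cells.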